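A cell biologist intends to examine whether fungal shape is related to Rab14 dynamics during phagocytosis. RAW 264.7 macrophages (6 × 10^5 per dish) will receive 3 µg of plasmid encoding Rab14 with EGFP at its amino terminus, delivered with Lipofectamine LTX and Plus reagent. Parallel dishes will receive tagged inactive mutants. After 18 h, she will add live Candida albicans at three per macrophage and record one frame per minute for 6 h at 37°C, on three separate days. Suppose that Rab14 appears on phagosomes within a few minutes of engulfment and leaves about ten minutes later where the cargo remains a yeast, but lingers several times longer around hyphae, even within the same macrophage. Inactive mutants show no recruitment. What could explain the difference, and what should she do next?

A misleading result with clean controls could arise from the reporter, since inactive mutants show that recruitment depends on functional Rab14 but cannot show that the native protein behaves identically. Excess Rab14 might saturate its regulators and lengthen residence. However, an amino-terminal tag leaves the carboxy-terminal prenylation site free, and yeast and hyphal phagosomes in one macrophage share the same expression level. Prompt release from yeast phagosomes shows that removal still works. Overexpression might shift the absolute times, but is unlikely to create a severalfold difference between cargoes.

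The other step invisible to those controls is deciding when engulfment ends. A long hypha can remain in an unsealed cup, making slow uptake resemble prolonged retention. That could matter considerably for protruding filaments, which should be scored separately. It would not explain retention around fully enclosed hyphae or fungi that germinate inside, and the movies should allow most such cases to be distinguished.

The likeliest explanation is therefore a real effect of fungal morphology on phagosome maturation. An elongating hypha demands additional membrane, and continued fusion with Rab14-bearing endosomes could sustain the signal. Altered wall composition or membrane damage and repair could also delay Rab14 inactivation.

She should next relate residence time, measured from closure, to hyphal length and extension rate, and compare live hyphae with killed hyphae and a yeast-locked strain to separate shape from active growth. Imaging Rab14 alongside Rab7 or LAMP1 would show whether retention accompanies delayed maturation. Rab14 knockdown or dominant-negative expression, followed by measurement of cathepsin activity and fungal escape, would then test whether it matters functionally.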